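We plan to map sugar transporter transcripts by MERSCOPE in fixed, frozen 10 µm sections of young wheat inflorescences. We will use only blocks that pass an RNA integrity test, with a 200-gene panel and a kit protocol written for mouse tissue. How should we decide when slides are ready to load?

Degraded RNA is the usual fear, but your block testing reduces that risk, provided you keep sectioning cold and RNase-free. I would look instead at borrowing a pass mark from different material, because good samples may lack the property it demands. Protein chemists who count only perfect matches to an antibody's advertised motif likewise miss sites that it really detects.

Your protocol will demand transparency, which wheat may never reach, probably because its cell walls survive clearing. You could reject every usable slide.

These sections can give good data while still visible, so go by time and fluorescence. Before hybridization, image autofluorescence in the DAPI channel, photobleach in 70% ethanol for 3–8 hours, and compare at matched settings. After embedding, digest with proteinase K for one day at 47 °C, then hold without enzyme at 37 °C for one to four days. Recheck background on the run day, bleaching 3 hours more if it is high. Stain with DAPI and PolyT, and load when nuclei stand out.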